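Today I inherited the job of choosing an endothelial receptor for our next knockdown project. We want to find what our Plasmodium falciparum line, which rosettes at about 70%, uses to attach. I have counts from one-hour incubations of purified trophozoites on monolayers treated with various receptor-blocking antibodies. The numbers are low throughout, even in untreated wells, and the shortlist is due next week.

I should rebuild the baseline first by leaving unpurified rings on the endothelium overnight in heparin-free medium. They can then make contact before rosettes form, whereas purified trophozoites clump together and may leave no binding to block. Once pigment appears, I will rest the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes, letting unbound cells drop off, since rinsing strips weakly attached ones. This has not worked in every laboratory, so I will confirm binding above an identically handled nonbinding line before retesting blockers or choosing receptors.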